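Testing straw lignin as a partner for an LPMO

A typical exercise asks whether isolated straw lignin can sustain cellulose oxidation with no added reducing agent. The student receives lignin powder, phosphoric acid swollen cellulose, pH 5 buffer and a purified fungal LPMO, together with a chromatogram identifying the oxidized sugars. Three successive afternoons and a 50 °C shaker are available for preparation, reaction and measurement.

Oxidized sugars form after the enzyme receives electrons, apparently from phenolics dissolving out of lignin. Steeping to build these up can backfire: a warm day with cellulose may diminish yield although nothing is lost, and soaked, washed lignin barely works. Spend the first afternoon weighing dry powder. On the second, mix lignin (10 mg/mL), cellulose (2% w/v), buffer and enzyme (25 mg/g cellulose) at once, then shake for 24 hours. Experience is limited and varies between laboratories, so check this default against replicate presteeped tubes given equal time with enzyme.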